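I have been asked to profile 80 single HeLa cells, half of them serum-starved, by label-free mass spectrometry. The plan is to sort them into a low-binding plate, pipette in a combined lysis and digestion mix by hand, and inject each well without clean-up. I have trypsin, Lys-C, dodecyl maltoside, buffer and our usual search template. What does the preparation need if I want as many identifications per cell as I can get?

My first instinct is to skip reduction and alkylation, as one-pot protocols usually do. But in manual digests of single HeLa cells, cysteine peptides go undetected without a reducing agent, because disulfide bonds hide them from a standard search. Dithiothreitol (DTT) alone makes them detectable, giving roughly a fifth more precursors overall and a smaller gain in proteins. Since it goes into a mix I am making anyway, it costs me no extra handling.

I'll make the mix with 250 µM DTT, a workable dose though not an established optimum, in 30 mM triethylammonium bicarbonate at pH 8.5 with 0.05% dodecyl maltoside, 10 ng/µL trypsin and 5 ng/µL Lys-C. No alkylating agent goes in.

I can then digest as usual. For reference, automated processing works with about 0.75 µL per cell for two hours at 50 °C, with water added throughout to prevent drying and reach about 4 µL.

Once digestion is over, I'll add 1 µL of 1.5% formic acid to about 4 µL of digest, keep the plate cold and inject directly. DTT doesn't cap the thiols. They likely stay free because acid slows reoxidation, although leftover DTT and the cold could also be responsible, so I'll keep all three.

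I must also open that search template. If fixed carbamidomethylation is on, it will hide the very peptides I have recovered. Cysteine has to be set as unmodified.

Results differ between labs, so I'll check the benefit on spare cells of similar size, digested on one plate with and without DTT and injected in random order. I'll search those with matching between runs off, then count cysteine-containing precursors, total precursors and proteins.

Would anything call for a different preparation? I would alkylate if the peptides were going back to neutral or basic pH, and omit DTT if I needed native disulfides. Neither applies to this job, so DTT goes in the mix.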